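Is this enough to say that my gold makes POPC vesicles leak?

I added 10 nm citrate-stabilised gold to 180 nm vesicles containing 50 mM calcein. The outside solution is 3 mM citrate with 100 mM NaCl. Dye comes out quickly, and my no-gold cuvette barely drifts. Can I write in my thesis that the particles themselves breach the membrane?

Swap the NaCl for sucrose and run both cuvettes again. Match your measured internal osmolarity, and keep the same vesicles, gold dose, buffer and pH.

Your control only clears salt acting by itself. It would be just as steady if leakage needed gold plus salt, which is likely here. At low salt, expect these particles to adsorb and reshape the membrane with barely any dye loss.

If sucrose abolishes release, describe the leakage as salt-dependent. If release continues, added salt isn't essential. Until you know, limit your claim to your saline buffer.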